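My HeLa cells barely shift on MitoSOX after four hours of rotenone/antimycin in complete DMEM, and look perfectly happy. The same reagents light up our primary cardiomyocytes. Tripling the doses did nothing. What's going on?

Most likely your HeLa are living on glycolysis. In high-glucose DMEM they tolerate respiratory blockade, and glucose probably also supplies NADPH for antioxidant defenses, so more inhibitor adds nothing.

Rinse twice with warm PBS and give your original doses for four hours in glucose-free DMEM with glutamine and dialyzed serum. Together, inhibitors and glucose withdrawal can give a large shift where neither does alone. Results vary between labs, so compare vehicle and inhibitors with and without glucose. Gate on live cells and shorten the exposure if they start dying.

Alongside, try antimycin alone at 10 µM, because rotenone cuts off electrons that antimycin needs to generate superoxide at complex III. Load with 1 to 2.5 µM MitoSOX for 20 minutes, add antimycin and read after 15 to 30 minutes without washing it out. Loading first matters because four hours of inhibition can lower the membrane potential that draws the dye into mitochondria. A drop in TMRE under your old conditions would point to poor loading.

You can also test cells given a day or two in glucose-free DMEM with 10 mM galactose, glutamine and dialyzed serum, which forces them to respire. Keep that antimycin exposure short, as it will now kill them.

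If you just need a positive control, use 25 to 50 µM menadione for 30 to 60 minutes. It makes superoxide by redox cycling, so it depends much less on respiration.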